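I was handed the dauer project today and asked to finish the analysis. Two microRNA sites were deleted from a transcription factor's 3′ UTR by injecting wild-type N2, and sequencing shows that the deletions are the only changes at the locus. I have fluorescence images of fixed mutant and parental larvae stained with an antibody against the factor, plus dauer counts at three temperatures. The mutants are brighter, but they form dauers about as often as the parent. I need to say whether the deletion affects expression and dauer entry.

More signal without a phenotype would worry me if the protein carried a knock-in tag, which can reduce activity enough to conceal the effects of overexpression. Then I would need the same edit in untagged worms. But these already make the native protein, and the fluorescence comes from staining after fixation. There is no second background to build.

I will subtract background, divide mutant by parental intensity in matched cells and stages, and compare dauer frequencies with confidence intervals. If the pattern holds, I will report increased expression without a detectable change in dauer entry under these conditions.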